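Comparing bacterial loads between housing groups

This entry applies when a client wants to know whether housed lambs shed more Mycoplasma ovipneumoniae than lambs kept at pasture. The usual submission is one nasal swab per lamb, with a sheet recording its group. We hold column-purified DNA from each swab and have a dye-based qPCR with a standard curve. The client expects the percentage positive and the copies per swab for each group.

Nasal extracts can inhibit qPCR despite purification. Testing only neat DNA can hide most positives and make the group with dirtier noses appear to shed less. Step 3 matters most.

1. Request nasopharyngeal swabs for both groups if sampling is still possible, because they give more target and less inhibition. A long swab is passed ventromedially through a nostril, to a depth matching the distance to the eye's inner corner.
2. Measure total DNA. Around 200 ng per 20 µl reaction is a warning, although no cutoff is validated and background DNA is an unproven cause.
3. Run every extract neat and at 1:10 (5 µl plus 45 µl water), including previous negatives. Accept either well if its melt peak is correct. Dilution may multiply the positives severalfold, because inhibition can cost much more than the 3.3 cycles lost by diluting.
4. Subtract neat Cq from diluted Cq. The difference should match the magnitude of the standard curve's slope, about 3.3. Clearly lower or negative values show inhibition.
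5. Count dilution-only and neat-only positives in each group to choose the working dilution, since Cq differences omit the most inhibited samples. Evidence comes from few animals and one assay, so check locally. If differences are near 3.3 and nothing is rescued, use neat DNA.
6. For inhibited samples, multiply the diluted well's copy number by ten before converting to copies per swab. Test a further dilution or a spiked control, because residual inhibition would still lower the estimate.
7. Check a subset, including negatives, by conventional 16S or nested rpoB PCR followed by sequencing. A 16S band alone is insufficient because related mycoplasmas also amplify.
8. Compare the groups using these revised calls and loads. Describe nasal results as detectable shedding, since even diluted extracts can miss most carriers.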